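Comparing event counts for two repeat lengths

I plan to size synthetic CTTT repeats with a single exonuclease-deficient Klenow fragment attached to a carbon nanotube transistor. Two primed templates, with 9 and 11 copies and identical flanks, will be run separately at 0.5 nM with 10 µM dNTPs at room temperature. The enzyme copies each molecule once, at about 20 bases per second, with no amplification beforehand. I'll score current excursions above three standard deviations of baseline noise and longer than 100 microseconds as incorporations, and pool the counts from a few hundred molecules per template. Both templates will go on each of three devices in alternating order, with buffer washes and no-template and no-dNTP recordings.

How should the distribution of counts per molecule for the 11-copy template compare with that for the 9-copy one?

Your two extra repeats add eight templating bases, so the question is whether anything in the setup erases that difference.

The nanotube is also a sticky surface for single-stranded DNA, and adsorbed template or nucleotides could add current fluctuations. To cancel the difference, though, these would have to add about eight more events per molecule to the shorter template. With nearly identical sequences, low DNA concentration and alternating runs on shared devices, that is unlikely. Your blanks will estimate the false-event rate, and missed closures should shrink both counts proportionally.

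Magnesium and room temperature could also help the uncopied pyrimidine strand fold back onto the new duplex as a triplex. This would matter if it stopped most molecules partway. However, these tracts are short, the cytosines are poorly protonated in the usual mildly alkaline buffer, and a brief pause changes timing without changing the count. Slippage is similarly limited: one copying pass gives little opportunity for the stutter that accumulates during PCR. Occasional early release should mainly add a low-count tail.

I would expect the 11-copy distribution to sit about eight counts higher, reflecting 44 versus 36 repeat bases plus the same copied flank, or slightly less if you miss some events. Each complete pass should take roughly 0.4 seconds longer. Missed and extra events will broaden the peaks, so they will probably overlap and individual molecules may be ambiguous, but a few hundred per template should resolve the shift. Compare peak positions within each device before pooling.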